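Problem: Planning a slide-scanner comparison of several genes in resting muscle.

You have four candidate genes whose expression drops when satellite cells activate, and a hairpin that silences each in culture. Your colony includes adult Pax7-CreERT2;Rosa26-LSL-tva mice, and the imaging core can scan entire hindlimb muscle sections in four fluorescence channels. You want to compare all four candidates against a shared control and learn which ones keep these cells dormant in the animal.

A hasty experiment would injure the muscle to help a retrovirus enter, then mistake an effect on regeneration for an effect on quiescence. Injury starts activating satellite cells within minutes. Although the avian vector RCAS prefers dividing cells, repeated intravenous doses of concentrated stock can label enough TVA-expressing cells to score in intact muscle.

1. Give tamoxifen to induce the TVA receptor on satellite cells.
2. Prepare concentrated RCASBP(A) with CMV-driven mCherry and U6-driven shRNA, making one stock per gene and one scrambled stock.
3. Three days after tamoxifen, begin three consecutive days of tail-vein injections. Leave the muscle untouched, since everything else depends on this.
4. Examine a few mice at 72 hours. Unlabeled fibers support attributing later fiber labeling to fusion.
5. Collect the remainder three weeks after the final dose. Fix immediately, and scan mCherry and laminin with Pax7 or MyoD.
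6. For each mouse, calculate the Pax7+ and MyoD+ fractions of mCherry+ single cells.
7. Across whole cross-sections, divide mCherry+ fibers by mCherry+ single cells. This activation index captures fusion and helps offset uneven infection. Total Pax7 counts can miss activation entirely.

Labeled single cells in scrambled controls should be over 95% Pax7+ and under 5% MyoD+, and a small percentage of labeled fibers is normal. Increased MyoD and a higher index after knockdown indicate lost quiescence. High MyoD in controls points to unintended damage or activation.

Evidence is limited, results differ between labs, and no required titer is established. Before committing all five groups, measure the labeled share of Pax7+ cells in a pilot, and choose the dose and section count accordingly. Inject mice lacking TVA to measure background, and give EdU during dosing to see whether infection favors dividing cells. Your conclusions cover only labeled cells, so use a conditional knockout if you need gene loss throughout the pool.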